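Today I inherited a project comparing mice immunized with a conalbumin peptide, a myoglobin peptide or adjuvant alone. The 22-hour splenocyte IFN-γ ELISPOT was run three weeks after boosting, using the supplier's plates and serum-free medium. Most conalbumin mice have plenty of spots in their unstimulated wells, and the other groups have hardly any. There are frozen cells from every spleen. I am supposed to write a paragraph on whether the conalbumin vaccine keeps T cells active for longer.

Before writing anything, I need to split each mouse's thawed cells between the supplier's medium and base RPMI. Serum-free products can contain proteins, and the conalbumin peptide alone might have primed cells that react to one. My quiet groups cannot rule that out. Repeating the supplier's medium keeps me from mistaking an effect of freezing for a cure.

I'll supplement RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids and the usual pyruvate and penicillin-streptomycin, leaving out serum, albumin and substitutes. That will do for 22 hours, and I'll use it for that arm's resuspension and peptide dilutions too. All groups get 400,000 cells per well in both media, with no peptide, or irrelevant or matching peptide at 20 µg/mL.

I'll compare background and matching-minus-no-peptide counts for each mouse. If background returns only in the supplier's medium and recall survives in RPMI, I'll call it medium-dependent and switch every group. If recall vanishes too, I'll check viability and a positive control. Background in both would make lasting activation more believable without proving it. For now, my paragraph gives only the counts.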